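A nominally wild-type laboratory colony can already carry a deletion in the gene you plan to knock out. In one white-eyed colony of the cricket Gryllus bimaculatus, a natural period deletion prevents exons 2 and 3 from amplifying. Its transcripts lack exons 2–10, removing the start codon and PAS domains and making it a null allele. Its frequency and presence in other colonies aren't established.

Sequencing only the guide target can therefore mislead you. Homozygotes look like failed reactions, and heterozygotes should read as wild type because only the intact copy amplifies. Controls homozygous for the deletion would shrink the apparent knockout effect, and an edit opposite the deletion would look homozygous.

Homozygous males stay nocturnal under a light–dark cycle, although some with additional edits are day-active. In constant darkness they lose normal rhythms, and many later develop weak, long-period ones, much like engineered knockouts. Background mutations may contribute, but are unlikely to be the main cause.

Before breeding, amplify exons 2 and 3 and the retained exon 1 from each candidate, alongside an unlinked control amplicon and known wild-type DNA. If either control fails, repeat the extraction or PCR. If the controls work but exons 2 and 3 fail, house that animal separately. Confirm the loss with amplicons along the gene and by sequencing head cDNA amplified between exons 1 and 16. This is a workable way to find homozygotes, but the initial PCR misses heterozygotes.

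Check for those carriers by copy number, validating the assay locally because its accuracy here isn't established. Run replicate quantitative PCR on leg DNA for exon 2 against a single-copy autosomal reference. Calibrate with an uninjected animal whose exon 2 sequence shows two alleles. Keep candidates with ratios near 1, and repeat ambiguous results. Near 0.5 or zero, retest with exon 3 to exclude primer mismatch, and set aside confirmed cases. This detects missing copies of the tested exons without showing what causes abnormal rhythms.

If you find the deletion, the first thing to try is breeding founders, outcross mates and controls only from animals with two intact copies. Recheck copy number in their offspring and in apparent homozygotes after editing.

Ordinary sequencing is enough at the target when an uninjected animal shows two alleles there, such as a heterozygous SNP. Injected animals don't qualify, because mosaic editing can produce several sequences from one chromosome. Sequencing is also enough when an unedited animal, or both its parents, already has verified intact sequence and normal copy number across the gene. If either condition holds, proceed with routine genotyping. Otherwise, check copy number before you breed the animal.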